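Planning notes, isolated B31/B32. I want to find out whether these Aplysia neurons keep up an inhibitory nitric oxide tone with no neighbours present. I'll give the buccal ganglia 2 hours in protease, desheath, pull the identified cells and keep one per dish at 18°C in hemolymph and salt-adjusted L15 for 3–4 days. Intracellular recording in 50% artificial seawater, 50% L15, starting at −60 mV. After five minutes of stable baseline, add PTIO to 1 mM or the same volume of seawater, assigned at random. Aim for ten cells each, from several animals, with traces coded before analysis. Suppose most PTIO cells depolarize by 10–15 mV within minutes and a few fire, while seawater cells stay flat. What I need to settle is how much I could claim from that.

The neuron loses its neighbours and much of its axon, recovers for several days, and is then moved into recording medium and impaled. By that time, NO from other cells is long gone, since it survives only briefly. Any continuing supply most plausibly comes from the neuron itself. Injury could have increased its NO synthase, however, and L15 supplies abundant arginine, so the tone might be stronger than in the animal. That limits extrapolation but does not undermine a question about isolated cells.

Next comes the addition. Mechanical disturbance, dilution of the medium and a deteriorating impalement should affect seawater cells as well, so their flat traces largely dismiss these explanations. PTIO cells also encounter a scavenger that lowers NO around them and draws it out across the membrane. Loss of a steady inhibitory influence would produce just this sort of depolarization over minutes, with occasional firing.

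The remaining concern is that PTIO is a redox-active radical whose reaction with NO yields nitrogen dioxide, and seawater does not control for that chemistry. To overturn the reading, side effects would have to supply most of the 10–15 mV. An extra milliosmole is negligible in marine saline, and product formation is limited by the small NO supply. A direct action on channels remains possible, but high concentrations are normally needed to compete for NO near its source, and nothing here particularly points to injury. Preserved spikes and recovery on washout would make damage less likely still.

The result would show that PTIO depolarizes isolated B31/B32 and would reasonably support an inhibitory NO tone maintained without neighbours. That is the likeliest reading, although it rests on one reagent. Establishing synthesis by the neuron's own NO synthase would take a similar response to L-NAME, but not D-NAME, ideally occluding the PTIO response. The claim should stay with cultured cells under these conditions.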